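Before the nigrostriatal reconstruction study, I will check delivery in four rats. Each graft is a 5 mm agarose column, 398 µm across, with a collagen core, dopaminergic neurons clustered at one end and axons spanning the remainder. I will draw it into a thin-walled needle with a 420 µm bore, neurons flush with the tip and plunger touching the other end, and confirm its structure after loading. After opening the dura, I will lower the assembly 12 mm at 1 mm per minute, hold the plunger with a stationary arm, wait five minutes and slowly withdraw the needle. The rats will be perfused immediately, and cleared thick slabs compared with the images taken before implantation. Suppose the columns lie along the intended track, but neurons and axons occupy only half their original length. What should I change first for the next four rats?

A halving of length is too much to attribute comfortably to histology. Fixation and clearing can shrink tissue, but they would shrink the surrounding brain too, which would be evident in the slabs. Immediate perfusion leaves no time for rejection or gradual degeneration, and the structure was confirmed after loading. The damage most likely occurs mechanically, between entering the brain and removing the needle.

Withdrawal could drag a graft upward, but the stationary plunger opposes that, and the columns lie where intended. This method also uncovers the column without pushing it into unopened tissue. Friction in the narrow clearance would act mainly on the agarose, which has already tolerated that bore during loading. A well-placed agarose shell, though, tells me little about what happened to the soft collagen inside it.

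What does that core experience on the way down? The neurons sit at the mouth of an open needle and meet brain tissue for the entire 12 mm. The steel protects the sides, but tissue and fluid can press directly into the leading end, while the plunger prevents the column from retreating. The core can then be driven back inside its shell, carrying the neurons and buckling the axons. Slow descent does not remove that contact. I would end up with a correctly placed column whose neurons sit as much as 2.5 mm short of their target. Axons recoiling after losing their attachment could also shorten it, so compression is my leading explanation rather than a certainty. Neurons displaced from the deep end would support it.

Waiting longer or withdrawing more slowly would come too late to help. Reversing the graft would put the neurons at the wrong anatomical end, and recessing it would still let tissue enter the bore. For the next four rats, I will first lower a closely fitting guide with a solid stylet, remove the stylet, and deliver through that protected path. I will also lower and retrieve one spare graft without releasing it, to check that descent now preserves its length.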